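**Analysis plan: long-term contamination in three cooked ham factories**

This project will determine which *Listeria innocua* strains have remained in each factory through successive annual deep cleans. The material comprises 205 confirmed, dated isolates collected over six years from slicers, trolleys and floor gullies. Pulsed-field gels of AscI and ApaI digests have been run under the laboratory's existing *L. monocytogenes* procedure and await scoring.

**Rationale.** A quick analysis of isolates with two complete profiles could report only short-lived contamination while omitting the main residents. Entire *L. innocua* clones can be untypeable with ApaI despite good AscI patterns. Evidence on their frequency is limited, so we will tabulate our failures by AscI type and run.

**Inclusion.** An acceptable AscI pattern will suffice. We will group indistinguishable patterns after Dice and UPGMA clustering at 1.5% position tolerance, and verify that the software drops no isolates.

**ApaI results.** Each failure will receive one fresh-plug repeat alongside a known ApaI-digestible control. A second failure, with a working control and successful AscI digestion of that plug, will enter the pulsotype as "ApaI non-typeable", distinct from "not tested". Readable ApaI patterns will subdivide AscI groups normally.

**Outcome.** Persistence will mean recurrence within one factory over six months or longer, although reintroduction cannot be excluded. Calls resting on AscI alone will be labelled, and representatives from different factories and years will undergo genome sequencing. Any type persistent by AscI but absent from the final list must be explained.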